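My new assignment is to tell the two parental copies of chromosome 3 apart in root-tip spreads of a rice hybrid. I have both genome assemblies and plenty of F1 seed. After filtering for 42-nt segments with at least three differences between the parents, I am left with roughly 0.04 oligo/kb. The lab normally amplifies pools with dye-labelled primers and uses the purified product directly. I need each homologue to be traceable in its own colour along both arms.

Most people would brighten such a thin paint by adding two flanks and ordering one labelled secondary oligo for each. They would avoid the complementary pair, expecting the secondaries to soak each other up.

That overlooks half of my probe. PCR gives me one strand bearing flanks A and B and another bearing their reverse complements, and both end up on the chromosome. I therefore have four sites to fill and need four secondaries. Dyes per strand can reach 1 + 2 × (flanks occupied), so stopping at two secondaries sacrifices a theoretical 40% of the light. Any annealing in the tube should not outweigh what the extra sites provide.

First, I will put non-genomic flanks of about 35 nt on both sides of every oligo, using a different pair for each parent. I will derive 33-mers by omitting the two bases beside the genomic segment, which leaves space for the dye. For each parent, I will buy both 33-mers and both reverse complements, labelled at both ends to match its primers, and pool them as a 10 µM working solution.

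Next, I will amplify each library with labelled 20-nt flank primers and clean it on a column. It can stay double-stranded, since exonuclease treatment offers little extra signal. About 1 µL of each probe and each secondary pool goes into standard formamide, SSC and dextran sulfate mix, totalling 18–20 µL. I will denature it all together, apply it to denatured spreads, incubate overnight at 37°C and do the normal washes, with no second hybridization.

I cannot assume this transfers perfectly to rice. At a fixed exposure, brightness should climb from zero to two to four secondaries. I will check that on the worst-covered arm, adjust amounts against background and look for cross-hybridization between homologues in the F1. Oligo-free repeats will remain unpainted.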